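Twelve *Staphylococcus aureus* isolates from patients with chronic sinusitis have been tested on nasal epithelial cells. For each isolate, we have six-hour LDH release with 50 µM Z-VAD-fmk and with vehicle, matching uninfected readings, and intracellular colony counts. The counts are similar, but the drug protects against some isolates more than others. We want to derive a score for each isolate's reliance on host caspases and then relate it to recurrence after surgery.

The isolates may differ in their output of staphopain A, a secreted protease that promotes apoptosis-like epithelial death and is itself inhibited by Z-VAD-fmk. A score based on drug protection could therefore rank a bacterial enzyme's contribution while appearing to rank reliance on caspases.

Let V and D be vehicle and drug LDH after subtracting matched uninfected values. The obvious score is P = 1 − D/V. In a simple additive model, a fraction f of V depends on staphopain A. Suppose the drug removes a fraction i of that part by inhibiting the protease, a fraction c of what remains through host targets, and a fraction b of all other lysis. Then

D/V = f(1 − i)(1 − c) + (1 − f)(1 − b).

With c and b both zero, P = fi. Early on, f can be around 0.8, so halving that route would give 40% protection with no caspase role. Variation in f alone could produce your ranking. Colony counts would look alike because entry and early replication do not require the protease.

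The true i is unknown, since the evidence for inhibition comes from purified enzyme. One ratio cannot separate these terms, so gather the following:

1. Test purified staphopain A with a fluorogenic substrate over a drug range that includes 50 µM, alongside vehicle, enzyme-free and E-64 controls.
2. Set f to zero using an existing staphopain A mutant, and compare P with its parent and complemented strains. Wait for measurable mutant lysis, which may take around ten hours. Remaining protection indicates another target, but lost protection cannot distinguish i from c.
3. Test every isolate without drug on caspase-knockout and parental cells. Express background-corrected LDH as a fraction of each line's total, and calculate K = 1 − (knockout release / parental release).
4. Check by imaging that caspase activation precedes rupture.

Use K in the recurrence analysis, and label P only as protection by Z-VAD-fmk.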